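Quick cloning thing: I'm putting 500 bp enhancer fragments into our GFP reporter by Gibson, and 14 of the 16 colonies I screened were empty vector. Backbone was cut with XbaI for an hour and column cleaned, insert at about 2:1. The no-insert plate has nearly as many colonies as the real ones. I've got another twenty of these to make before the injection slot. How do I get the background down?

Your background is almost certainly uncut or reclosed vector. I'd PCR the backbone with a high-fidelity polymerase from about 1 ng of cut plasmid, add DpnI for an hour at 37°C, and clean it up. One batch will cover all twenty, but sequence the final plasmids.

If it amplifies poorly, digest 3 µg for three hours, ideally with a second enzyme whose site fits your overlaps, then dephosphorylate and gel purify. Check that XbaI isn't blocked by overlapping Dam methylation.

To identify the culprit, transform backbone without Gibson mix. Plenty of colonies means uncut plasmid, while colonies only after assembly mean reclosure.

Use 50 ng backbone, a 3:1 molar excess of insert and 25 bp overlaps. Test one construct first, aiming for tenfold more colonies than the no-insert plate.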